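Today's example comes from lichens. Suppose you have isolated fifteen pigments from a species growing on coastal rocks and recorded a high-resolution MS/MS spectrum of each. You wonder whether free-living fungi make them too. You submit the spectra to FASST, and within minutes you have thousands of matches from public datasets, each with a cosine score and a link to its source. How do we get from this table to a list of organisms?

You will be tempted to count everything above 0.7. But FASST scores simplified spectra, which can hide peaks that contradict a match, so its score only nominates candidates. Most may fail, and viewing a few mirror plots will not remove them. Fetch the original spectrum for every hit. Pair peaks one-to-one within 0.02 Da, sum the products of paired intensities, and divide by √(Σa² × Σb²), where a and b cover all intensities in the two spectra, scaled alike. Keep scores above 0.7 with at least three matched ions. Then count organisms, calling the matches putative.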